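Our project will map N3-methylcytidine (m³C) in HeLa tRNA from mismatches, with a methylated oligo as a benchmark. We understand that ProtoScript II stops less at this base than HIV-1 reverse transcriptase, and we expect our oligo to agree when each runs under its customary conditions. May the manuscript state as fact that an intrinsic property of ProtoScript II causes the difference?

**Interpretation.** It may not. The enzyme itself is the likely cause, but the reactions differ too. ProtoScript II runs at 42 °C in its supplied buffer with RNase inhibitor, whereas the HIV enzyme runs at 37 °C in another buffer with 2 mM magnesium and no inhibitor. Those conditions, or enzyme amounts, could explain the gap. The accompanying small gain in mutations could be noise, and the ranking applies to one synthetic sequence context.

**Procedure.** Choosing a reaction does not require settling the cause. We will use the ProtoScript II conditions above for one hour, with 1 mM dNTPs and 10 mM DTT. Untreated replicates will be compared with RNA exposed to AlkB D135S for two hours at 25 °C. Provisional calls require 20 reads, 20% non-C bases and a value of at least 0.5 for 1 − (treated rate / untreated rate). Background and replicate agreement will determine the final cutoffs.

**Reporting.** We will write: “We chose ProtoScript II because this reaction stops less often on synthetic m³C RNA, probably owing to the enzyme, although conditions or enzyme amounts may be responsible.”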